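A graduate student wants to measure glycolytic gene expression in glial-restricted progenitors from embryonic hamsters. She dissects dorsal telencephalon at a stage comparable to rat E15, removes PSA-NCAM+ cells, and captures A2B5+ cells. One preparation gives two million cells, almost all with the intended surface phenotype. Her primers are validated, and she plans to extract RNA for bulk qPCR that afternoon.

**Question 1. What should she check before extracting RNA, and why?**

She should stain an aliquot for βIII-tubulin. In the corresponding rat tissue, close to four in five selected cells are postmitotic neurons. They really are A2B5+/PSA-NCAM−, so stricter sorting keeps them, and a lysate chiefly reports neuronal expression. The evidence in rats is thin, and hamsters need their own count. Estimated progenitor yield equals total cells times the βIII-tubulin-negative fraction. If a quarter were negative, she would have about 500,000 progenitors. If she found no neurons, she could extract immediately.

**Question 2. If neurons are present, how can she remove them?**

She can exploit their weak adhesion and poor survival in progenitor medium.

1. Coat dishes with fibronectin/laminin.
2. Plate in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Serum would induce astrocytes, while PDGF-AA in place of bFGF would spare neurons and lose progenitors.
3. Incubate at 37°C for about a week, passaging twice and removing unattached cells.
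4. Score 300 cells in a sister dish for βIII-tubulin. Finding none puts contamination under about 1% with 95% confidence. Otherwise, consider one more passage.
5. Rinse and lyse all replicates at the same culture age and passage.

**Question 3. How does she establish what she has measured?**

By the rat criteria, cells should carry A2B5, nestin and Sox2, but lack Olig2, PDGFRα, NG2, O4, CD44 and GFAP. Stem cells could look similar, so she also differentiates parallel dishes for six days. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes. Fetal bovine serum at 2% should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.

Her results will describe culture-expanded progenitors. Comparing them with fresh isolates would mix the effects of culture with those of losing neurons.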